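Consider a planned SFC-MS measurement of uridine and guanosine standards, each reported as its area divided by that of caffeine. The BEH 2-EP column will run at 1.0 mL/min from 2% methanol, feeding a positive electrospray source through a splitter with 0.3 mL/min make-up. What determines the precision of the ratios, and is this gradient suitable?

First establish how precise the denominator is on this column. For R = A/S with small, independent errors, RSD(R)² ≈ RSD(A)² + RSD(S)², so the standard's scatter sets a floor under every ratio. On Torus Diol or 2-PIC, a 2% start gives caffeine about 15% RSD, making that floor about 15% and giving reason to start higher. Here the column is BEH 2-EP, where a 2% start gives precise caffeine areas. The second term is therefore small. Keep the 2% start and calculate the ratios as usual.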